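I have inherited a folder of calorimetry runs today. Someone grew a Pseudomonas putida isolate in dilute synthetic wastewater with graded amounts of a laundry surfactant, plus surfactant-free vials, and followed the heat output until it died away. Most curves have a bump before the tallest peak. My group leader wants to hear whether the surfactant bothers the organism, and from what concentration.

Most people would fit an exponential to the first rise, and I am tempted. But that would sample only the bump, and the tall peak could respond quite differently. It would also merge top speed with nutrient saturation, so opposite changes could look like nothing happening.

I need two parameters per phase, then. I'll put running total heat H on the horizontal axis and power P on the vertical, separate bump from peak without zeroing H, and trim the crossover and tail. Each piece gets P = r0·H·(H0 − H)/(H0 − H + Hf), with r0 for top speed, Hf for half-saturation and H0 for where food would run out. If a piece peaks near or before H0/2, I won't trust it.

Then I'll follow x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control to see when either phase leaves (0.5, 0.5). Sinking vertically would mean less top speed, heading for the origin would mean weaker apparent affinity, and sliding sideways would reveal compensation.

I know of no validation for surfactants, so any shift must survive different fitting windows and a repeat run.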